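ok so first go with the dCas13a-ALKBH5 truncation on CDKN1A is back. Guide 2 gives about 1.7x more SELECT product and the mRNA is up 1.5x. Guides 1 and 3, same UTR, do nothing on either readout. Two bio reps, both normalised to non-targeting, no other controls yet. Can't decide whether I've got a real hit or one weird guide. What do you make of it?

I wouldn't call it a hit yet. SELECT product also tracks transcript abundance, so unless you corrected for that, 1.7x over 1.5x leaves about 1.1x, which is within noise. One working guide in three is normal, though. Check whether only guide 2 covers the methylated A, since short-linker dLwaCas13a fusions of this domain can fail from a few nucleotides away.

Run SELECT on your existing RNA at a nearby unmethylated A in CDKN1A. If the target-to-control ratio still rises, demethylation is plausible.

Otherwise, my first suspect is stress or an off-target effect, since p53 readily induces CDKN1A. Check MDM2 and CDKN1A pre-mRNA, as increases would point to transcription. Guide 2 could also stabilise the mRNA just by binding.

Next, run three replicates with inactive ALKBH5 H204A, guide 2 alone and two new staggered guides covering the site. I'd believe it if a second guide works and both need active enzyme.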